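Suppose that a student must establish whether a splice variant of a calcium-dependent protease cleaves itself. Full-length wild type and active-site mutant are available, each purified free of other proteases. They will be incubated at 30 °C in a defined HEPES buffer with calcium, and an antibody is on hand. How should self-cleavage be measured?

The task involves attributing fragments of an unfamiliar isoform to its own activity. That can mislead, because an inactivated protease can still be cut by others. In melanoma cells, this is probably why the calpain-3 variant hMp84 and its mutant give similar fragments, although essentially only the wild type is harmful.

Such cleavage requires a second protease, however, and these tubes contain none. The mutation removes the only available route, so the ordinary comparison is sound.

Incubate equal amounts of the two proteins, stop samples in denaturing buffer at zero and at matched later times, and blot them together. Fragments that accumulate in the wild type while the mutant stays whole demonstrate self-cleavage under these conditions.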